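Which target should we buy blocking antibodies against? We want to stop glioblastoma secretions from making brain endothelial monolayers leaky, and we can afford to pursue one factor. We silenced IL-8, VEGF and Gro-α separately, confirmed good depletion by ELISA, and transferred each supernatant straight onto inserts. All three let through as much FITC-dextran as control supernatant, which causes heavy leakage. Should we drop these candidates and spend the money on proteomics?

Your supernatants went onto the inserts at full strength, so you cannot yet eliminate any candidate. Glioblastoma medium can be potent enough that leftover ligand and overlapping factors probably keep leakage at its ceiling, even after good silencing.

Hold the purchase and run control supernatant neat and at 1:5, 1:20, 1:50 and 1:100 in serum-free medium, continuing until leakage declines. Read passage of 40 kDa FITC-dextran, at 1 mg/mL, after about an hour of treatment. Choose a dilution slightly below the ceiling and comfortably above untreated inserts. For IL-8, 1:20 is a sensible starting point, but it comes from one cell pairing, so trust your own curve.

Lock that dilution in, then repeat the control and all three knockdowns with independent batches. Favour a factor whose loss reduces leakage with several siRNAs and whose replacement, at the diluted control concentration, restores it. If none qualifies, a wider search becomes more reasonable.

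Keep the neat results in your decision, too. A factor that contributes in diluted medium may still be dispensable inside a tumour.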